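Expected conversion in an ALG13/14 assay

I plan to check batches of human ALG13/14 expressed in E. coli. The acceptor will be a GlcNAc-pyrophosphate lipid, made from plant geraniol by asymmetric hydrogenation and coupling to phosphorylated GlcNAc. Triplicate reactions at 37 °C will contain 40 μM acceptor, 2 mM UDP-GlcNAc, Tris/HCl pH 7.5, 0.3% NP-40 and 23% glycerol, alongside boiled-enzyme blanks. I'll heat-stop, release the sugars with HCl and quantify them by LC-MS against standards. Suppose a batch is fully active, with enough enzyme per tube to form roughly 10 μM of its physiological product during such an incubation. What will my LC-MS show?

Your LC-MS will most likely show GlcNAc from unreacted acceptor and little or no chitobiose (GlcNAc2), much like the boiled blanks. You should not expect the 25% conversion that 10 μM product from 40 μM acceptor would imply.

The question is whether your lipid can stand in for dolichol. Its plant origin is harmless in itself, and asymmetric hydrogenation can supply the correct saturated α-isoprene unit. However, geraniol has only two isoprene units, so the product is citronellol, with 10 carbons, whereas human dolichol has about 95.

ALG13/14 works at the membrane surface on an acceptor anchored by that long chain. A C10 tail carrying a charged sugar pyrophosphate will stay largely in the water, partitioning poorly into the NP-40 micelles that hold the enzyme and offering few of the normal hydrophobic contacts. The correct head group may allow trace turnover that LC-MS can detect, but anything near the physiological rate is unlikely. Excess UDP-GlcNAc cannot make up for a poor acceptor, so a fully active batch could look dead.

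Make the acceptor from dolichol, or apply the same hydrogenation and coupling to a long plant polyprenol, ideally around C80 to C100. Run one batch with both acceptors side by side. With the long-chain acceptor, an active batch should give roughly 10 μM chitobiose, leaving about 30 μM acceptor unreacted.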